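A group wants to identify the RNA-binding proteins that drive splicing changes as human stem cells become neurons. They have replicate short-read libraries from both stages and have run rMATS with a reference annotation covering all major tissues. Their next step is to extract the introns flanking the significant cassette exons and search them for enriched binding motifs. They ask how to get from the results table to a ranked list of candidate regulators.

The usual approach sends every significant exon into the motif search, but significance does not establish that an event exists.

Consider how the counts arise. A cassette template has inclusion junctions a and b and skipping junction s. Ignoring length corrections, inclusion is ((a + b)/2) / ((a + b)/2 + s). Suppose the annotated inclusion isoform is absent, so b = 0, while an expressed transcript shares junction a. The estimate becomes a/(a + 2s), which shifts whenever that transcript changes relative to the skipping form. This borrowing is a likely, untested explanation for false calls. More depth would only strengthen such a signal, so stricter P values cannot be relied on, and irrelevant introns enter the search.

It follows that each path needs separate evidence.

1. Rerun the same alignments using isoforms supported at either stage.
2. Match events by coordinates, allowing swapped labels, and flag broad-only calls.
3. Require long-read support for both whole paths or, pooling stages, a > 0, b > 0 and s > 0. Retain flagged calls that pass, since broad annotations also add real events.
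4. Search motifs around supported exons, against equally supported unchanged ones.

This filter is unvalidated, so track the unsupported fraction and motif ranking as the read minimum rises, and confirm key exons by RT-PCR.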